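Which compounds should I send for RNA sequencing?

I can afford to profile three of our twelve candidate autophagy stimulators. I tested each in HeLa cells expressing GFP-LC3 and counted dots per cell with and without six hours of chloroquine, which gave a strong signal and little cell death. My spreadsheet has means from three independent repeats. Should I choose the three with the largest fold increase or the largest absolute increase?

Either ranking depends on whether the dots gained in six hours come from autophagy. Chloroquine can also recruit LC3 to other membranes in living cells, and your compounds might alter that response unequally.

Before paying for sequencing, run a chloroquine and vehicle time course in parental and FIP200-knockout cells carrying the same reporter, with each compound and without. Verify that the knockout lacks appreciable autophagy and that lysosomes become impaired. Calculate Δ, the chloroquine mean minus the vehicle mean, for each line.

A reproducibly positive parental Δ gives the minimum exposure. The first departure of knockout Δ from zero gives the maximum, unless saturation or damage comes earlier. Choose one intervening time for all compounds, even though the signal may be weaker. At that time, the confidence interval for knockout Δ must exclude effects that could reorder your shortlist. If no time qualifies, change the dose or blocker.

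Then rank by log2(chloroquine mean/vehicle mean), inspecting Δ and both means because high baselines shrink ratios. Confirm your leaders with protease inhibitors timed the same way.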